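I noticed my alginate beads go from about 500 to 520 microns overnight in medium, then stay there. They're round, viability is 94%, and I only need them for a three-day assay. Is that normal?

Yes, that's normal, and your beads are fine for a three-day assay. Going from 500 to 520 microns is a 4% increase in diameter, or about 12% in volume, which is modest for alginate.

When beads move from the gelling bath into medium, some of the crosslinking ions exchange for sodium, and the gel takes up a little water as it equilibrates. A small overnight increase followed by a plateau is just what you would expect. With round beads and 94% viability, there is no reason to change the formulation or add a coating.

Go ahead with the assay as planned. If you report bead size or use it in a calculation, use the settled value of 520 microns and note that it was measured after overnight equilibration in medium.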